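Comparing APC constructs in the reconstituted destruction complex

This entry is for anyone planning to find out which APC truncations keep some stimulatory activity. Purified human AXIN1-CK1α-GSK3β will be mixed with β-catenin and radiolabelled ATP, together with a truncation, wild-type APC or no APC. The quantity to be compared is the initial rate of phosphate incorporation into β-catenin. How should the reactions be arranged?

1. Leave both kinases fully active. Wild-type APC already has a large effect on the initial rate of phosphorylation, so there is room to see intermediate activity. Partial GSK3 inhibition is meant for poly-ubiquitylation assays with a narrow window, where partly active truncations can look like no APC. Your readout does not need it.

2. Prepare one master mix and add each APC protein at the same molar concentration. This keeps differences in kinase, substrate or APC amount from passing as differences in activity.

3. Include wild type and no APC in every run, because they define the range within which you will place the truncations.

4. Start with ATP and quench several early aliquots. Fit only the linear part of each curve, since later points underestimate the rate as substrate is consumed.

5. Divide each slope by the no-APC slope to obtain fold stimulation, and repeat independently to establish the scatter. Score a truncation as stimulatory when its rate reproducibly exceeds the no-APC rate.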